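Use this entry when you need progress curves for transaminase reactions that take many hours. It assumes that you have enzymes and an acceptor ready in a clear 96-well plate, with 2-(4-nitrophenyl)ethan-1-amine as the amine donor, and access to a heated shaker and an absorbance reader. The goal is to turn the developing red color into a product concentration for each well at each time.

1. Apply clear adhesive PCR film and read a baseline, since the film contributes background.
2. Shake film side down at 37 °C and 600 rpm. The precipitate coats the adhesive transparently, whereas upright incubation leaves an opaque, semi-quantitative suspension.
3. Read film side up at 440 nm, then invert again to continue collecting.
4. Keep the original film throughout, because a replacement loses the deposit and lowers later readings.
5. Calibrate with fully reacted 0.1–1.0 mM pyruvate treated identically, since quantitation extends only to 1.0 mM.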